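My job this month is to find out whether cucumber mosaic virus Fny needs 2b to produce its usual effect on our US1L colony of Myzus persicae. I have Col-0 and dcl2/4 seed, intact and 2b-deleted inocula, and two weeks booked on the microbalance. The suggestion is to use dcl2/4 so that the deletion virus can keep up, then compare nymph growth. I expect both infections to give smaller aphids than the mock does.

What would smaller aphids tell me, though? The usual effect in Col-0 is deterrence: they take less phloem sap, then pick up again on healthy plants. In dcl2/4, only the deletion virus does that. Intact virus there leaves them feeding as much or more and unable to recover, which suggests toxicity without proving it. On the balance I would see two low numbers and wrongly call them the same effect.

So I need to sow both seed lots. Each gets mock, intact and deletion treatments, all in one batch, or I could confuse a host difference with a batch difference. I will measure titers to confirm that the mutant has evened them out.

For growth, I need at least 24 one-day-old nymphs in each of six groups, making 144 or more. I will weigh them before and after five days and use (ln final weight − ln initial weight)/5.

I must keep them alive after that. Every group, mocks included, goes onto healthy Col-0 for another growth measurement. Each infected group is compared with the transferred mock group from its own genotype. I will look first at intact virus across the hosts, because different recovery means that the mutant infection cannot represent the normal one.

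Could I stop there? No, because aphids on plants expressing only 2b grow poorly and recover without feeding any less. I need electrical penetration graphs, 12 hours each, from about 15 adults per group. I will compare phloem ingestion time with mocks overall and by halves, to catch late differences.

My reference throughout is intact virus in Col-0. Matching deterrence from the deletion virus in dcl2/4 will show that 2b is unnecessary as a trigger in that host. I am booking the recording rig for about 90 adults before I sow.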